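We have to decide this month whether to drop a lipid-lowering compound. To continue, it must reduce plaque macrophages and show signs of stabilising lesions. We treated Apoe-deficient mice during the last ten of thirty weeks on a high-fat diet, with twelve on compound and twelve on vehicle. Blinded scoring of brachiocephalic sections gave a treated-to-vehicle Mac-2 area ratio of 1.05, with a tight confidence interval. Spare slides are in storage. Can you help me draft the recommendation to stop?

Hold the recommendation, because these data cannot tell you whether the compound met your criterion. Mac-2 detects galectin-3, which is missing from a variable share of plaque macrophages. In advanced, untreated mouse lesions, most may lack it. Statins and cholesterol withdrawal increase the share that stains, and your compound might do likewise, masking a real reduction. Blinding and a tight interval offer no protection against this.

1. Stain the spare slides for CD68 and compare total macrophage content between arms. This is the result on which your decision chiefly rests.
2. Include galectin-3 and a nuclear stain. Count cells throughout the plaque in three to five sections from every mouse.
3. Work out f = double-positive cells / all CD68-positive cells for each mouse. Present it as a separate phenotype endpoint and compare the arms.
4. Check consistency using macrophage ratio ≈ Mac-2 ratio × f(vehicle)/f(treated). Purely as an illustration, fractions of 0.3 and 0.6 would turn your 1.05 into about 0.53. This mixes areas with counts, so it cannot replace the CD68 measurement. Do not substitute published fractions, which come from small groups and may depend on antibody, threshold and artery.
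5. Look for overlap between CD68 and smooth muscle actin, because smooth muscle cells can acquire CD68. They can also lose actin, so any firm claim about origin would need lineage tracing.
6. Measure collagen, smooth muscle content and necrotic core before judging stabilisation.

If CD68 rules out a worthwhile reduction, you have grounds to stop. If it falls and the structural measures improve, the compound meets your criteria despite the flat Mac-2 result. Should the meeting come first, tell the committee that Mac-2-positive area was unchanged and that macrophage content and stability have yet to be determined.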